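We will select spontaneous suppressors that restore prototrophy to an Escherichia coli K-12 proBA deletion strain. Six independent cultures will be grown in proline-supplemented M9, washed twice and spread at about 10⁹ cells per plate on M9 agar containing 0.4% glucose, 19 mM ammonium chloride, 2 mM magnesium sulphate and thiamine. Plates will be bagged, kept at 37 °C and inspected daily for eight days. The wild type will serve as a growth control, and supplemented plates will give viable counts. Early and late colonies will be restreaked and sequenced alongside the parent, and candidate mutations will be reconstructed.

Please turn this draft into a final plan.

A deletion cannot revert, so this selection depends on another source of glutamate semialdehyde, and arginine biosynthesis offers one. When ArgD activity falls, N-acetylglutamate semialdehyde accumulates and ArgE can deacetylate it. The product cyclizes and is reduced to proline by ProC, whose gene lies outside proBA. Because ordinary loss-of-function mutations can open this route, I would expect 10⁹ cells per plate to yield colonies, although their frequency is hard to predict.

That bypass needs flux through the early arginine pathway. Added arginine would inhibit ArgA and repress the pathway, but your plates contain neither arginine nor an amino acid mixture. The mutants must also still make their own arginine, and they should, since other aminotransferases partly cover for ArgD. Glucose, ammonium, magnesium and thiamine meet the remaining needs of a typical K-12 strain.

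Proline carried over or released by dying cells could support a faint haze, but two washes leave little, and restreaking will expose colonies that depend on their neighbours. Slow suppressors have eight days to appear, with bagging to limit drying. An early mutation could fill one culture with siblings, while late colonies may have arisen on the plate. Neither undermines a search for suppressor identities across six independent cultures, and the parental sequence and reconstructions will separate causes from passengers.

Run the draft as written. Grow the six cultures in M9 with proline, wash twice, and spread about 10⁹ cells per selective plate, with the wild-type control and viable counts alongside. Incubate bagged at 37 °C and inspect daily for eight days. Restreak early and late colonies from each culture on the same selective medium, sequence them with the parent, and accept a mutation as a suppressor when its reconstruction restores growth without proline.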